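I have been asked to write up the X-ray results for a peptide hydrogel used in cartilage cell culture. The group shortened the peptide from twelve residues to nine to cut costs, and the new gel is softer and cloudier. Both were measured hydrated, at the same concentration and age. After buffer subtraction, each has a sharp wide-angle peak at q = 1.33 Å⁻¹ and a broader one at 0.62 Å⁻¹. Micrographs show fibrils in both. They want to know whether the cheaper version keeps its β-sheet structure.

I should first convert the nine-residue peptide's peak positions with d = 2π/q. That gives 4.7 Å for the sharp peak and about 10 Å for the broad one, just as for the original. These are the conventional distances between strands within a β-sheet and between stacked sheets.

Shortening a peptide can change its packing so that the strand reflection vanishes while the sheets survive, sometimes leaving a peak around 6 Å. Had I seen that, I would need infrared spectra of matched samples before saying anything about loss of structure. Here the strand reflection is plainly present, so I have no missing peak to explain and can make the standard assignments.

The softness and cloudiness may matter for cell culture, but they do not undo the diffraction evidence. I will overlay the curves, label both spacings and include the micrographs. My summary will say that both peptides form fibrils with a typical β-sheet pattern, and that shortening has left the strand and stacking distances essentially unchanged.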